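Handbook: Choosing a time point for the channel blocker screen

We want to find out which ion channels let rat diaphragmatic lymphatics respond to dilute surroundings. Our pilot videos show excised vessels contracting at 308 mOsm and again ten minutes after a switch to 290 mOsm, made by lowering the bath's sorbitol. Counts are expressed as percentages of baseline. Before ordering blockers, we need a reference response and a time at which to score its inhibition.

Each count reflects the bath's osmolarity, the direct actions of its solutes and the time elapsed. Sorbitol itself slows these vessels, by roughly a fifth at 16.5 mM and half at 33 mM. Lowering it therefore probably releases a brake, which dividing by baseline cannot correct. Rebuild the reference before screening.

1. Compare frequency at your working glucose level and about 5 mM, and choose a level that does not suppress it. High glucose can slow lymphatics through KATP channels, which could mislead a blocker screen.

2. Replace sorbitol with mannitol, which preserves frequency over short exposures. Make one base containing 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Lower glucose needs separate validation. Add 16.5 mM mannitol for about 308 mOsm or 1 mM for about 290, and confirm by osmometer. Leave NaCl alone, because removing it can nearly stop contractions.

3. Validate the control at 37°C. Record 5 minutes in glucose-only solution and 20 in mannitol control, with equal osmolarity and non-suppressive glucose in both. The period of agreement with vessels left in glucose-only solution is your usable window.

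4. Equilibrate in glucose-only solution, and start any blocker preincubation there. Mannitol is dependable for only about 20 minutes in total, so settling in it can spend the whole window. Take a 5-minute mannitol baseline, then give each specimen one test solution for up to 15 minutes.

5. Count every minute, comparing with baseline and time-matched mannitol controls to separate response from drift. Expect a rise of about a third near 5 minutes, then a fall below baseline by about 14. A ten-minute reading can miss both.

6. Score each blocker against the peak and late responses separately, since it might affect only one.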